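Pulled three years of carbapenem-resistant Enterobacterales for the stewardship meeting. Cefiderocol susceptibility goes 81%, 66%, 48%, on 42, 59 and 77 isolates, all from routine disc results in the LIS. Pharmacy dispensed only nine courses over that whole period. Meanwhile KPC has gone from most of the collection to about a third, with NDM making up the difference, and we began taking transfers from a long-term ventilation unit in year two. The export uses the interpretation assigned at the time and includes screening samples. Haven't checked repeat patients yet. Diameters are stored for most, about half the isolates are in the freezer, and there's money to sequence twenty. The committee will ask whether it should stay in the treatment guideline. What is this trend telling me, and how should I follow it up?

Most likely you're seeing the shift to NDM, perhaps one clone from the ventilation unit. NDM raises cefiderocol MICs towards the breakpoint, where discs can greatly overcall resistance, so present your percentages as provisional lower estimates. Nine courses are unlikely to have driven it.

Keep the first isolate per patient, species and enzyme, separate screens, and reinterpret diameters against one current breakpoint table, since criteria have changed. Check for disc or agar changes, then split by enzyme, year and transfer status. Stable rates within enzymes indicate case mix, while a fall within NDM, if MICs confirm it, suggests clonal spread or added resistance.

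Retest all frozen NDM isolates with resistant or uncertain zones by iron-depleted broth microdilution, even those below the area of technical uncertainty, and recalculate for the frozen set. Then sequence up to fourteen confirmed resistant NDM isolates, spanning transfers and other patients, with susceptible NDM comparators making up the twenty. Alert infection control now.

I'd keep cefiderocol, conditional on confirmed susceptibility, with aztreonam plus ceftazidime-avibactam preferred for NDM.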